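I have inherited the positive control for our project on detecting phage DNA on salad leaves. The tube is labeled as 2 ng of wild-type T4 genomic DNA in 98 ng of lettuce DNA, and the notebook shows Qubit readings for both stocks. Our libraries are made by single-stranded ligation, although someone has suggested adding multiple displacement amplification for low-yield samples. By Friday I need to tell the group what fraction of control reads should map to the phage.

My first thought is 2%, or less if T4's unusual bases hinder the enzymes. But those bases matter before any enzyme is added. Glucosylated hydroxymethylcytosine seems to make Qubit read about three times too low, so this tube probably holds nearer 6 ng of T4. Ligation should recover it reasonably well.

I therefore need 2k/(2k + 98), where k is the under-reading factor. Taking k = 3 gives 6/104, or about 6%. I will quote roughly 4% to 7%, which is two to three and a half times the label. Otherwise we might mistake a normal control for contamination.

That factor has little replication behind it, so I will check our stock. After removing RNA and free nucleotides, I will divide its absorbance concentration by its Qubit concentration, then divide by the same ratio for clean lambda DNA. Absorbance is imperfect too, and some library loss could leave us below my estimate.

I will also advise against the amplification step. That is the treatment likely to wipe out most of the T4 signal, and my prediction would no longer apply.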